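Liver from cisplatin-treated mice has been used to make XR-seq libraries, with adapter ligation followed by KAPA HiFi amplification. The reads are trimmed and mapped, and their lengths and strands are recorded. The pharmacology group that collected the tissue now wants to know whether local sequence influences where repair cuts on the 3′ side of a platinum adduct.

Such reads come from whatever amplifies, which can include unligated fragments primed at insert bases resembling the 3′ adapter's start. Trimming strips those bases, so the apparent cut approaches the adduct and they reappear downstream as a false motif.

It follows that affected reads are short and flanked by the adapter's first three bases. For each length, divide the fraction with that strand-oriented flank by the product of the three background base frequencies. If enrichment peaks in short reads, remove matches at every length and from the background. Their true ends cannot be recovered.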